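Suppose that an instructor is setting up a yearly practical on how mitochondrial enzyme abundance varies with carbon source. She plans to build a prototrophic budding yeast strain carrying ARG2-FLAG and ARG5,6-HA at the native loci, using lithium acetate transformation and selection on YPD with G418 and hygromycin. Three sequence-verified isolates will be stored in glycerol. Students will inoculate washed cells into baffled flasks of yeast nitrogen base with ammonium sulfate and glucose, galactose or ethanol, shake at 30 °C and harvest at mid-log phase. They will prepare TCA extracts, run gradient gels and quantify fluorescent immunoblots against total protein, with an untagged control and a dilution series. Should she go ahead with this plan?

A fluorescent band reports whichever polypeptide still carries the epitope, so we should follow each tag through the cell. Both are presumably C-terminal, since N-terminal tags would interfere with mitochondrial targeting or be removed with the presequence. Arg5,6 is made as one precursor and then cut inside mitochondria into the N-terminal kinase, Arg6, and the C-terminal reductase, Arg5. We should therefore expect HA at roughly 40 kDa, with little at the precursor size of roughly 95 kDa. The mature kinase will be invisible.

Could something else produce or conceal a difference? The untagged strain exposes cross-reacting bands, and the dilution series shows whether signals, including a probably faint Arg2 band, are quantifiable. TCA limits proteolysis, total protein avoids a carbon-sensitive housekeeping reference, and mid-log harvest avoids glucose exhaustion. Those risks are covered.

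What remains untested is whether the tagged enzymes work. Arg2 depends on association with the Arg6 kinase for activity and stability, so we are modifying two linked parts of one pathway. If either tag, or the combination, impaired function, we would still get healthy colonies with correct sequences, because YPD supplies arginine. The class medium supplies none. A severe defect would stop growth, while a partial one could trigger the amino acid starvation response and raise expression of the very proteins being measured. Because arginine demand depends on growth rate, that could masquerade as an effect of carbon source. All three isolates would share the problem.

She should build the strain with two precautions. Before adopting it, she should compare its growth with the parent's on all three class media, with and without arginine, accepting it only if there is no arginine-rescued defect. She should also have students quantify the processed HA band as Arg5. I am confident about the cleavage, whereas tag damage is only a possibility, but one that is cheap to check.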